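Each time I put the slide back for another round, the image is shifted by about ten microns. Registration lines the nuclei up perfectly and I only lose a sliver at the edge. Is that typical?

Yes, that's typical. Slide holders have a little play, so ten microns is a good result for taking a slide off and putting it back. If the nuclei line up across the field after registration, there's nothing to fix.

Keep seating the slide against the same corner of the holder, register every round to the same reference round, and crop to the shared area before measuring. If something you care about sits near an edge, image a slightly larger region from the start.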